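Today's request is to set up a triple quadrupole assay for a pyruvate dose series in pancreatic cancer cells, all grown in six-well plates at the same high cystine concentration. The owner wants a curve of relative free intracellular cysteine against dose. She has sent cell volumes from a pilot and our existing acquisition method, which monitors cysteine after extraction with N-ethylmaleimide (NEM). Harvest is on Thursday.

I cannot draw that curve from Cys–NEM. Increasing pyruvate can move cysteine into the reversible adduct 2MTDC, and NEM, even at 0.5 mM, will retrieve it. The curve could be flat whatever happens to the free pool, on any detector. I will omit NEM from the main extracts and target 1DC and 3GC, the stable thioethers made in cells from cysteine and triose phosphates.

1. I will request three sets of wells per dose, for plain extracts, capped extracts and volumes.
2. My capping solvent will be 80% methanol with 0.5 mM NEM and 2 mM ammonium formate, pH 7.
3. For standards, I will react 2.5 mM labelled cysteine with 1 mM dihydroxyacetone phosphate (1DC) or glyceraldehyde-3-phosphate (3GC) for one hour at 37°C, then add ten volumes of capping solvent.
4. After two ice-cold saline washes on ice, each well gets scraped into 500 µL of plain 80% methanol or capping solvent.
5. I will clear extracts at 17,000 × g for five minutes at 4°C, vacuum-dry 350 µL, and reconstitute in 40 µL of 80% methanol per µL of cells. After vortexing and respinning, I will spike equally, keeping some unspiked for 2MTDC because the standards contain NEM.
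6. I will tune transitions from m/z 194 for the conjugates and 247 for Cys–NEM in positive mode, and 190 for 2MTDC in negative mode. The conjugates and carboxyethylcysteine are isomers, so HILIC retention and fragments must match my standards.
7. I will plot each conjugate-to-standard ratio relative to zero pyruvate.

Falling conjugates with rising 2MTDC and sustained Cys–NEM would indicate sequestration. I need triose phosphates and spent medium at every dose, since precursor shifts or export could mimic it. Validation is thin and indirect, so I will check for a rise over 50–800 µM cystine and a drop with 0.5 µM erastin. These accumulating surrogates cannot supply concentrations and may miss fast changes.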